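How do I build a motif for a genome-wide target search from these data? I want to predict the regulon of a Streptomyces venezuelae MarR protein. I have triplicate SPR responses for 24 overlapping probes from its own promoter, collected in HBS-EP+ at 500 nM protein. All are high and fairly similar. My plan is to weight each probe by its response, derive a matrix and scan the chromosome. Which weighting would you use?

**Best answer:** Hold off on weighting, because a matrix built from uniformly positive tiles would mostly describe your promoter's base composition. First look for cysteine in the protein sequence. One is enough to permit disulfides between dimers, and your buffer has nothing to prevent them. SPR detects mass, so linked dimers could bury the operator's signal under strong responses everywhere. Triplicates would simply reproduce that problem.

If there is a cysteine, work in this order:

1. Reduce an aliquot and rerun at the same concentration and salt, with fresh 1 mM DTT in both the diluent and running buffer. Leave competitor out.
2. If binding narrows to a few tiles, keep the DTT and measure at 10, 100 and 1,000 nM alongside unrelated DNA.
3. Shorten and align the positives. Use their common site to seed your search, and test candidate targets under the same conditions.

Evidence for this behavior is narrow, so also check whether reductant removes larger species on nonreducing SDS-PAGE. If there is no cysteine, or reduction has no effect, examine charge-driven binding, aggregates and sticking to the chip before predicting any regulon.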